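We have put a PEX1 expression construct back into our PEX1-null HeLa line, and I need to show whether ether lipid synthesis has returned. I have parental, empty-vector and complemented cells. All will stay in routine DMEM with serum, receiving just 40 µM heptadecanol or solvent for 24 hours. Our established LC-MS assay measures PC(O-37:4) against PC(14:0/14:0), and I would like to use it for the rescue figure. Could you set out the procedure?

Your existing assay is suitable. A phosphatidylcholine (PC) marker can miss rescue when cells are fed palmitate, because ether phosphatidylethanolamine may recover while ether PC does not, and the wild-type PC signal falls. You are restoring a gene in routine medium with no fatty acid supplement. Under those conditions either class detects a synthesis defect, so go ahead with PC.

1. Set up replicate dishes of all three lines. Give half of them 40 µM heptadecanol and half the same volume of solvent, and harvest after 24 hours.
2. Reserve a portion of each sample for protein measurement. Add a known amount of PC(14:0/14:0) to the remainder, extract the lipids and run your usual acquisition.
3. Confirm that PC(O-37:4) is abundant and grows with labeling time in parental cells, unless your earlier validation already covers this. If it is weak, choose among O-37:5, O-39:6 and O-39:7. Do not count odd-chain diacyl lipids, which cells can make without peroxisomes.
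4. Convert the peaks using abundance = (marker area / standard area) × standard amount / mg protein. Label the axis in arbitrary units, because the marker and standard need not give equal responses.
5. For each line, take abundance with heptadecanol minus abundance with solvent. This removes the signal that is present without labeling.
6. Compare complemented cells with empty-vector cells to establish recovery, and with parental cells to judge its extent.

The empty-vector line is your negative control and should show almost no synthesis. If it gives a substantial corrected signal, check the peak assignment and the identity of the line. A FAR1 knockout would be no substitute, since heptadecanol enters after that enzyme.

A clear rise toward the parental value supports functional complementation. Describe it as restored net incorporation, as this experiment does not test whether the cells supply enough fatty alcohol themselves.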